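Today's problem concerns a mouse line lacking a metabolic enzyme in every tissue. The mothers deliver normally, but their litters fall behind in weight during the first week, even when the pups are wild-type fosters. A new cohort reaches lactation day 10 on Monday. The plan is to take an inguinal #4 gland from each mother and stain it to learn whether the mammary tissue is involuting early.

Notice that the pups feed from five pairs of glands, while the microscope will see only one position. Those pairs develop under different signals and can regress independently. A mother's thoracic #3 glands may be involuting while her #4 markers look normal, so Monday's plan cannot exclude involution.

Make both #3 and #4 primary samples. Photograph all five pairs first, and record suckled teats and pup deaths. Weigh the two positions separately, keeping even the shrunken glands, then fix one side and freeze the other. At both positions, measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Compare genotypes within each position, counting mothers as replicates. You are looking for alveolar loss with more pSTAT3, more cell death and less pSTAT5. If you find it, consult your teat records, because an abandoned gland also involutes.

The evidence for this regional split comes from a single mutant line, and we don't know how common it is. Examining both positions tells you whether your line has it.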